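Excellent capture of RNA-loaded magnetic beads from water might persuade you that a separator is excellent. But these beads clump in water, probably bridged by RNA, and clumps are easy to catch. In salty detergent buffer they stay single and present a harder task.

An unchanged number of fluorescent spots can be just as deceptive. When cells pack the protein parkin into a couple of large patches, an inhibitor can reduce their contents and leave their number alone. Both readings overlook how much each object holds.

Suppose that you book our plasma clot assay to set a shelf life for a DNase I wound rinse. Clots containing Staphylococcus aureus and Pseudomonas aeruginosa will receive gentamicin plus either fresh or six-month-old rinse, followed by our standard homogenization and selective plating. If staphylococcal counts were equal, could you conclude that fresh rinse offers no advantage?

Here the product itself can alter how much each counted object holds, so equal numbers need not mean equal amounts. Staphylococcal clumps, like bead clumps or parkin patches, register singly, and they can survive our homogenizer. Fresh enzyme might assist more killing while also splitting survivors into more colony-forming particles. The effects could cancel, allowing a deteriorated rinse to pass.

Because dispersal can probably mask killing, we cannot read equal or higher counts as no benefit. Please request a vehicle arm, each rinse without antibiotic, and microscopy of the homogenates. A rise with rinse alone would point to dispersal. If clumping varies, we will wash out the gentamicin and test mild sonication on split samples from every arm. Base your shelf life on counts obtained at matched particle sizes, using settings that spare a dispersed control culture.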